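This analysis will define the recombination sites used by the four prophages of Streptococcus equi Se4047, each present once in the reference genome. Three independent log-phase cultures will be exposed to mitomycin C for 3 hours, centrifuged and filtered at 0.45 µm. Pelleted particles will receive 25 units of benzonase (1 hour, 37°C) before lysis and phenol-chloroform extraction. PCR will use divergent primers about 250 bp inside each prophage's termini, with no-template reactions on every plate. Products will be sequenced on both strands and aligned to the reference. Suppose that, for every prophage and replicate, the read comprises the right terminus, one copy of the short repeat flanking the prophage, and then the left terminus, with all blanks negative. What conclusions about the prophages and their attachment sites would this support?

I'll start with whether leftover chromosomal DNA could give this product. In an integrated prophage, the primers point outwards into the flanking host sequence and away from each other, so they cannot amplify it. They face each other only when the termini are joined, giving roughly 500 bp. A tandem prophage would supply such a junction, but each is present once in the reference, and four unnoticed duplications are implausible. Template switching across a short repeat is also a poor explanation for clean, exact junctions in every culture for all four elements. The reads run from right terminus through one repeat into left terminus, just as site-specific excision predicts.

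Then I wonder whether the joined DNA was really inside particles. Lysing cells could release unpackaged circles, and PCR would need only a few to survive. Filtration, pelleting and benzonase strongly favour particle-protected DNA, although water blanks do not show that digestion was complete. That limits how firmly I can claim packaging, but it has no bearing on the recombination sites, because a free circle carries the same junction as a packaged genome.

I would conclude that all four prophages can excise and join their ends, as circles or the concatemers derived from them, in mitomycin-treated cultures. Each sequenced junction defines that phage's attP, and the short repeat is the core shared with attL and attR, within which recombination occurs. The empty chromosomal attB site can be inferred by joining the host flanks with one copy of that repeat, although the exact strand-exchange position within the core remains unresolved. The result is consistent with packaging, but does not establish infectivity, relative excision rates or dependence on mitomycin C.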